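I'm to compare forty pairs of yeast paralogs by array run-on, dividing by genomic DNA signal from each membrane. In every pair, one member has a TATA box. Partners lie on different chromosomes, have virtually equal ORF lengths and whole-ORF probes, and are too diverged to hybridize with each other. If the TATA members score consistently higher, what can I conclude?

Anyone hearing "paralogs" will ask about cross-hybridization, but these sequences are too far apart for that.

I am, though, comparing different genes, and a group can win on any incidental trait that raises the reading. With these arrays that trait is shortness: normalized run-on falls off with length more sharply than Pol II ChIP. For an arbitrary pair of gene sets, I would subtract the difference between those curves for each probe design.

But could shortness favour either side here? Partners share their length and probe design, so I would be subtracting the same number from both. The imbalance that the artifact needs is missing.

I'll run the ordinary paired test on normalized log2 signals. A consistent excess would support higher nascent transcription of the TATA members under these growth conditions.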